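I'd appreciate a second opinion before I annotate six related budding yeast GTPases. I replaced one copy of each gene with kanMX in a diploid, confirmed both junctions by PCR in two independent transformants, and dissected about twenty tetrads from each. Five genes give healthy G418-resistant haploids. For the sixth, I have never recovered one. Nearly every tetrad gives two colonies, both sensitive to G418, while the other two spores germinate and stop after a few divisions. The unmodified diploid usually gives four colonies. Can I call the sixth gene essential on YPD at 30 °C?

Yes, that is the standard reading, and it fits your experiment.

A missing mutant is misleading when the only evidence that the modification worked would have been the mutant's survival. That happens when you disrupt genes directly in a haploid. A construct that cannot integrate then looks just like a lethal deletion on every attempt, and in a redundant family such faults can outnumber the essential genes. Those results have to be left undetermined.

You confirmed the replacement in the diploid before asking haploids to live with it. The construct has demonstrably integrated, and meiosis delivers it to two spores in each tetrad. You are watching cells that inherited the deletion stop dividing, so there is no integration failure rate to allow for.

Finish in the usual way:

1. Tabulate the number of viable spores per tetrad for each transformant, with the unmodified diploid alongside. This shows that the deaths exceed the strain's background level.
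2. Report the marker scores. Two survivors per tetrad, always sensitive to G418, tie the lethality to the deleted locus. An unlinked lethal mutation would leave about half of the survivors resistant.
3. State that both independent transformants behave alike, which argues against a chance mutation picked up during transformation. Include the junction PCRs.
4. Photograph the arrested microcolonies. They show that the spores can germinate and that the defect lies in continued growth.
5. Give the coordinates of the deletion and note any overlap with neighbouring features, as you would for any new allele.
6. Annotate the sixth gene as "Essential for vegetative growth on YPD at 30 °C", naming the strain background and citing tetrad analysis.
7. Annotate the other five as dispensable under the same conditions, and record colony sizes separately. They could still matter on other media or in combination.

You can write this up with the strains and dissections you already have.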